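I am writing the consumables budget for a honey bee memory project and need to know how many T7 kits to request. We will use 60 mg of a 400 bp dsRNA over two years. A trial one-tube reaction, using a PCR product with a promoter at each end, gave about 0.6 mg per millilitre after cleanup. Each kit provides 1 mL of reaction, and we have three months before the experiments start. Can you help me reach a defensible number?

Most people would divide 60 by 0.6 and request a hundred kits. That builds an inefficient template into the budget. Your promoters drive polymerases toward one another, which probably explains the modest yield. A redesign could bring the order down to roughly fifteen to thirty-five kits.

Use your lead time to clone two same-direction copies of the target, with back-to-back T7 promoters between them, about 225 bp apart and firing outward. Follow each transcribed copy with three terminators, and check that both copies are intact. Cut the backbone and incubate 250 fmol in 20 µL at 37°C for two hours. Digest with DNase and RNase T1 before purifying, because terminators plus tail removal give fewer apparent multimers than run-off.

The recovered micrograms are A260 × 46.5 × dilution factor × sample millilitres. Multiply by the full-length fraction on a native gel, then convert to milligrams per millilitre of reaction. Divide 60 by that figure and add a margin for losses. Put this measured number in the budget, since the expected gain has been established for only a few sequences.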